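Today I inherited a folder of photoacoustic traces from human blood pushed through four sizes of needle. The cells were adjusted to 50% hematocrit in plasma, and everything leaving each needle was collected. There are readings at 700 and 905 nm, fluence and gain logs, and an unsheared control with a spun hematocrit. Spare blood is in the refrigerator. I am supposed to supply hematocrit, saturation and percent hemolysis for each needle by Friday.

These traces arise when hemoglobin absorbs a light pulse and the warmed blood expands, launching sound. Free hemoglobin absorbs too, so my instinct is that rupture should change nothing. Yet in blood this concentrated, near-infrared amplitude falls with lysis. Reduced scattering may shorten the light paths, though the cause is unsettled. I should expect a fifth of the cells bursting to remove about a fifth of the apparent hemoglobin.

That makes the control my anchor. I'll confirm that geometry was fixed, normalize the peak-to-peak amplitudes using the logs, and solve Pi = εHb(λi)·a + εHbO2(λi)·b with each wavelength's extinction coefficients. Then T = a + b, and saturation is b/T, which lysis barely shifts but which needs an independent accuracy check. From the control's T0 and hematocrit H0, I get intact hematocrit, H0·T/T0, and lysis, 1 − T/T0.

This rests on slim evidence and can overshoot, so I'll blend spare blood with its clarified lysate over 0–30%, verify equal total hemoglobin, and fit a correction curve. Replicates will tell me whether the gentlest needle's damage is detectable at all.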